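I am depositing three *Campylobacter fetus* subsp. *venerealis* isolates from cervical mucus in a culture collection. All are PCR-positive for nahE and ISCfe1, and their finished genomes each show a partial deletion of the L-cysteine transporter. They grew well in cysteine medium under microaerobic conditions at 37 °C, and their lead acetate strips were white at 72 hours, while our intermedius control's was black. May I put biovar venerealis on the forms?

Calling venerealis from a white 72-hour strip is customary, but on its own it mislabels the fifth or so of intermedius isolates that make H₂S slowly. That is normally the reason to reread at five days and check lasting negatives by transporter PCR. Your genomes, however, already show the deletion that this PCR detects, whereas a slow intermedius would have a complete transporter. Your white strips therefore mean what they appear to mean. Enter biovar venerealis for all three without further testing, citing the 72-hour result and the sequence finding.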